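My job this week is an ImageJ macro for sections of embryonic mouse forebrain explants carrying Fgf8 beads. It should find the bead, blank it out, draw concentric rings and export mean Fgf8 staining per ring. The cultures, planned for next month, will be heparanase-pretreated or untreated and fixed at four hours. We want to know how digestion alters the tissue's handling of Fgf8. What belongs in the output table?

Ring intensities come from protein leaving a small, exhaustible store. In untreated forebrain the bead's signal holds for four hours, but after heparanase it drops to roughly half, and the gradient goes from above control at one hour to barely visible. Blanking the bead would discard my evidence of unequal sources.

Why does it drop? Probably the protein is released faster or is less stable. I needn't settle that, since the macro is the same either way.

Before blanking, it will select a thin band at the bead's outer edge, take the mean, subtract background and export that beside explant, treatment, time and ring values. Its inputs must be stained together and share one unsaturated exposure. The summary will flag any time when the groups' bead values differ by more than the explant-to-explant scatter. Flagged times get reported as depleted, with source and tissue effects inseparable.

I'll ask now for separate explants at one, two and four hours, with both groups handled in parallel, and reserve tissue explanations for unflagged times.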